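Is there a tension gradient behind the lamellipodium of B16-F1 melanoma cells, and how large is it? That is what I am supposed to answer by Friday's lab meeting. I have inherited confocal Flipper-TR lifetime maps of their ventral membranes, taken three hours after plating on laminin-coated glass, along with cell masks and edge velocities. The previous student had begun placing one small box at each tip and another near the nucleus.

Those tip boxes worry me. They sit in a narrow border that reads high whether the edge advances or withdraws, probably from including upper membrane, about 0.25 ns above the adhered surface. Evidence for a protrusion-driven gradient is a near-linear fall continuing for 10 µm or more.

So I'll bin lifetime by depth, drop whatever width the pooled rear needs to reach baseline (2–3 µm initially), and report the front slope out to about 11 µm. These bounds are unvalidated, and lamellipodia may mix membranes deeper in, so the slope must survive starting 1 µm later.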